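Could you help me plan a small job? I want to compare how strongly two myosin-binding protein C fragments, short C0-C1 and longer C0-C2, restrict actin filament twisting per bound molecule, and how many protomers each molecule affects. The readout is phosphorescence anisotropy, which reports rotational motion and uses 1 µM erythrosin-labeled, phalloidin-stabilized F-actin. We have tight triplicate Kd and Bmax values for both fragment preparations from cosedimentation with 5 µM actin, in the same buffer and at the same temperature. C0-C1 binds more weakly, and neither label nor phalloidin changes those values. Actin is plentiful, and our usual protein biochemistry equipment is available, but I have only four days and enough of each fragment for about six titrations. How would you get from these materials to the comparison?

Both numbers you want come from anisotropy plotted against bound fragment per protomer. The initial slope gives the effect per molecule, and how early the curve levels off gives the number of protomers affected. Any error in occupancy passes straight into both, so if twice as much is bound as you think, each molecule appears to reach about twice as far.

Using added concentration would obviously penalize the weaker C0-C1. The tempting fix is to calculate occupancy from your Kd and Bmax, allowing for depletion. Buffer, temperature, label and phalloidin are all accounted for, so I can drop those objections. What remains is the move from 5 to 1 µM actin.

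A true Kd for independent sites would survive that move. But these fragments have several actin-binding regions, and I know that N-terminal pieces of this protein can bridge filaments. They may also cover neighboring sites. Your constants could therefore be precise summaries of a mixture of binding modes that shifts with actin concentration, and shifts differently for the longer fragment. That is only a risk, but it could manufacture exactly the difference you are seeking, and the anisotropy fit would still look good.

Separate binding curves at 1 µM would eat into your six titrations. However, the optical reading doesn't consume the protein, so each sample can supply both coordinates.

I would prepare each point as a separate sample, crowding them at low occupancy and including zero and a few near the plateau. Read anisotropy, then immediately spin that same sample at the same temperature. Quantify fragment and actin in the pellet on gels against standards, since pelleting concentrates the small amounts involved. Include fragment-only spins so that material sedimenting by itself isn't counted as bound.

Use day one for one titration per fragment to settle range and gel loading, and days two and three for three more, leaving the rest for blanks and repeats. On day four, fit both fragments with the same neighborhood model, reporting reach as model-dependent. I'm fairly confident this fits your limits, so plot anisotropy against binding measured in those very samples.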